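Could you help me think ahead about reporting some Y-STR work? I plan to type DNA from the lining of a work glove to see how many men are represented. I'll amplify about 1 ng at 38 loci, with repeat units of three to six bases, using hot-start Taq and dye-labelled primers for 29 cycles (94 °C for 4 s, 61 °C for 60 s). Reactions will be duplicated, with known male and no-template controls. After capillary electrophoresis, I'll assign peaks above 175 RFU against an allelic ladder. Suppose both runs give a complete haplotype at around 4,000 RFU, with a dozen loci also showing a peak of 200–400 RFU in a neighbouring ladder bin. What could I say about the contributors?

Let's start with the ratio: 200–400 RFU beside 4,000 is 5–10%. A second man could give that, but so could polymerase slippage, which routinely makes stutter products one repeat shorter than the allele at about this level. Trinucleotide repeats often stutter more, longer units less, and products one repeat longer are usually weaker.

Do our checks remove it? Slippage recurs in every amplification, so duplicates will agree. The blank has nothing to slip on. Stutter has the length of a real allele, so it fits the ladder, and our 175 RFU threshold is only about 4% of the parent peak. Even the male control needn't match: shorter alleles stutter less, and at 1,500 RFU its 10% stutter would go uncalled. We need to compare ratios for each locus and allele.

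Now suppose we did have a second, unrelated man at this level. We'd expect some of his alleles to lie two or more repeats from the major ones. Instead, all twelve extras sit next door, which strongly favours stutter. A faint contributor could hide beneath it, and a paternal relative could share the whole haplotype, but nothing here points to either.

We would report one male haplotype, consistent with a single contributor, with the small peaks attributable to stutter and no persuasive evidence of a second man. Before signing off, we'd check each against validated backward and forward stutter limits, reconsidering a mixture only if peaks clearly exceeded them or occupied non-stutter positions. We'd also state that men of the same paternal line may be indistinguishable.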